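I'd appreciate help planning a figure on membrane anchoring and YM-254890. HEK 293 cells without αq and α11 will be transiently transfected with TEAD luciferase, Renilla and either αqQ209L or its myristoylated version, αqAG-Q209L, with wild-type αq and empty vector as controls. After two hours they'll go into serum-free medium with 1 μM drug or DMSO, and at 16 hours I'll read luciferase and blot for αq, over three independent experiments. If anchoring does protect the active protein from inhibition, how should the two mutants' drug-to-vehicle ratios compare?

Let's start with what each ratio cancels. We divide a construct's drug-treated signal by its own vehicle signal, so plasmid quality and transfection efficiency largely drop out. Expression level might not cancel, though, if the anchored protein were abundant enough to soak up the inhibitor. Roughly, half a millilitre of 1 μM drug contains 500 pmol, whereas 200,000 cells making a generous ten million copies each contain about 3 pmol of αq. We are around a hundredfold short of exhausting the drug. It also arrives at two hours, before much protein or luciferase has been made, so neither mutant gets a head start.

Reporter saturation is the other way we could be fooled. If the anchored mutant drove TEAD far beyond its ceiling, substantial inhibition could leave the light output unchanged. But to disguise, say, 90% inhibition, we would need roughly ten times the saturating drive. These nearly identical proteins have only 16 hours to accumulate, so such a disparity is unlikely, and your blot would reveal a large expression difference. Comparable bands and vehicle signals would be reassuring, with a lower DNA dose available as a check if the anchored version runs much higher.

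Finally, background does not cancel in a ratio. TEAD has some activity without αq, so even complete inhibition will leave a value above zero. Your vector and wild-type wells in serum-free medium define that floor, and their drug-treated counterparts reveal general effects on either reporter.

If anchoring protects, we should therefore see a clearly higher drug-to-vehicle ratio for αqAG-Q209L, near one if protection is complete, while αqQ209L falls well below one, towards the vector floor. For illustration, tenfold activation that is fully inhibited would give about 0.1. Plot the Renilla-normalised ratios from each experiment beside the underlying signals and the blot, and the design should show the contrast well.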